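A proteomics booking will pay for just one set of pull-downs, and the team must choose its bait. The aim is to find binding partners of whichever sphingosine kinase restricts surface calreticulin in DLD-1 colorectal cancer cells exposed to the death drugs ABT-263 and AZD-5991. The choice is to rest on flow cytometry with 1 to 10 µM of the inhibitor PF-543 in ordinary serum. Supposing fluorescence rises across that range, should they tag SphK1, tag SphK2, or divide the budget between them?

Start from how the signal arises. Let S(c) be surface calreticulin with the death drugs and inhibitor concentration c. Enhancement is E(c) = S(c)/S(0), calculated within one medium.

PF-543 inhibits SphK1 at nanomolar concentrations and SphK2 as well at micromolar ones. A micromolar E above one is therefore expected whether the effect needs SphK1 inhibition, SphK2 inhibition or both. Those data cannot choose a bait.

The alternatives separate at 100 nM, where SphK2 is largely spared. In DLD-1 cells given these drugs in delipidated serum, E at 100 nM is about 1.4, so inhibiting SphK1 is probably sufficient. The corresponding value in ordinary serum is unsettled. The procedure follows from this.

1. Grow the cells for 24 hours in complete medium, rinse, and move them into 5% ordinary or delipidated serum from a single lot.
2. Make S(0) similar and submaximal in both, since a saturated signal cannot rise. Begin with 0.25 µM ABT-263 and 0.125 µM AZD-5991 in delipidated serum.
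3. Give vehicle, 100 nM or 5 µM PF-543 for 20–24 hours, with and without the death drugs, then measure E.
4. Retain ordinary serum if E at 100 nM exceeds one there. Adopt delipidated serum if it alone works. If neither does, inspect the 5 µM control and verify SphK1 inhibition before considering other targets.
5. Knock down each kinase. Removing the real target should raise S(0) and bring E close to one. Overexpression cannot substitute, because extra SphK1 lowers induced calreticulin in DLD-1 cells even without inhibitor.

A team member asks, "Does anybody actually know why taking the lipids out would help?"

The reason is unresolved, as is whether it helps at all. Serum might supply the kinases' product, sphingosine-1-phosphate, or stripping might free drug or remove other influential lipids. The comparison finds a usable medium regardless. Run it, and tag the kinase that passes step 5.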